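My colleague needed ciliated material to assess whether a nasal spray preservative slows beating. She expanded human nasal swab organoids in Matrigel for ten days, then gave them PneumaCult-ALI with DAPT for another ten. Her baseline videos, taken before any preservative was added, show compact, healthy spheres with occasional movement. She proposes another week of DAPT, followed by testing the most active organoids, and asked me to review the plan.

Quiet baselines like these can arise when nasal organoids enter differentiation without a cavity. Unlike their lung counterparts, most remain solid while expanding, and their inward-facing cilia probably lack space to develop. Longer DAPT exposure does not address that, and choosing the liveliest specimens would conceal a poor preparation.

She should inspect the videos for lumens. If few are present, I recommend restarting with expanded cultures and hollowing them first. On days 0 and 2, she should feed Advanced DMEM/F-12 supplemented solely with 1% each of HEPES, GlutaMAX and penicillin/streptomycin. By day 4, lumens should be larger and more common. She can then begin complete PneumaCult-ALI with 10 µM DAPT, renewed every two days. Dense beating is expected on days 10–14 and lasts roughly two weeks, so preservative testing belongs early in that period.

The benefit has not been quantified, and laboratories disagree about it. She should check the beating fraction across all organoids with and without pretreatment. Because its effect on beat frequency is unknown, her preservative and vehicle groups must be prepared identically.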